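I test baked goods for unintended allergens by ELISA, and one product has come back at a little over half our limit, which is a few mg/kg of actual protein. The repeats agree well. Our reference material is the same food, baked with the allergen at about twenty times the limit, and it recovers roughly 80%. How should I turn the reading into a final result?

A quick 80% correction could report about half the real content and pass a failing product. Recovery can drop to around 40% at trace levels, despite identical baking and agreeing repeats. Evidence for that size is limited, so hold the product and measure your own. Bake a blank and references at 0.5, 1, 2 and 5 times the limit, based on finished weight. Extract them repeatedly with your sample, and interpolate its content between the neighbouring reference readings. Release only if it reads below an independent reference at the limit by more than the measurement uncertainty.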